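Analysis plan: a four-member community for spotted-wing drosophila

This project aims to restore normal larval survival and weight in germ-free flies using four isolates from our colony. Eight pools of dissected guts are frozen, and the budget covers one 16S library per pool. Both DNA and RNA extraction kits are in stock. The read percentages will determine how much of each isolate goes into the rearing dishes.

All eight libraries will use DNA. Although DNA includes dead cells, RNA overweights ribosome-rich taxa and can misstate both which member leads and by how much. Copying such ratios can give poorer survival than leaving larvae germ-free.

After equalizing viable densities, we will calculate each volume as total volume × member's mean DNA abundance ÷ summed abundance of the four members.

Since labs' findings disagree, we will verify the recipe against germ-free and natural-community dishes, comparing survival and weight. If it underperforms, we will lower the leader before replacing isolates.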